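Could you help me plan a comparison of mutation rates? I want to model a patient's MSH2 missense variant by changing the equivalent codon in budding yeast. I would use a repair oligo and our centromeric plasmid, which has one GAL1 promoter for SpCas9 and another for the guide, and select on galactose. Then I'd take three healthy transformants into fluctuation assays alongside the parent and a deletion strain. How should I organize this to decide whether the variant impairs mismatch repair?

Your comparison depends most on which transformants you take. The healthiest-looking ones are likely to be unedited, and assaying them could make a damaging variant look benign. Your plasmid's GAL1 promoters recombine with each other, cutting out Cas9 while keeping the marker, and those cells make large colonies. For insertions, about one large colony in twenty is edited, compared with up to nine in ten small ones when the guide is good.

Will a codon change follow the same pattern? My bet is yes, since the deletion is a property of the plasmid. Before investing in the assays, amplify and sequence the target from 8 to 12 colonies of each size on one uncrowded plate. Test several of each by PCR for Cas9 as well. Edited small colonies, beside large ones lacking both the cassette and the variant, would settle it. If neither group is edited, revisit the guide.

Don't interpret the small size as a variant phenotype. Start from small colonies, cure three sequence-verified clones of the plasmid, and measure mutation rates in those.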